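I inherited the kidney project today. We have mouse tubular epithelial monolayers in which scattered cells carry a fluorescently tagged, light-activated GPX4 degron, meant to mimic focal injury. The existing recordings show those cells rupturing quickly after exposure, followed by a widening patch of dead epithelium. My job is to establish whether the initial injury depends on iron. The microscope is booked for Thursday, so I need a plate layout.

I should test this with membrane-permeable 2,2′-bipyridyl and read the answer from the degron cells alone. My reflex would be deferoxamine, but it mostly binds iron outside cells and reaches lysosomes only slowly. It could stop the patches widening while the first cells die anyway, probably using their internal iron. I might then wrongly call their death iron independent. Starting the treatment hours earlier is no dependable remedy.

Here is my plan.

1. I will dissolve bipyridyl at 15.6 mg/mL in DMSO, which is 100 mM, and dilute it 1:1000 to 100 µM. Control wells get 0.1% DMSO.
2. Before Thursday, I will see how long the monolayers tolerate it in darkness. If they suffer, I will shorten the recording or reduce the dose.
3. I will add it 30–60 minutes before exposure, a reasonable but unoptimized lead, and keep it there throughout.
4. Separate wells get 100 µM deferoxamine, to ask whether spread needs extracellular iron.
5. Others get 3–5 µM ferrostatin-1, because bipyridyl binds metals besides iron. This also goes in before exposure, or it may save only neighbors.
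6. I will map the tagged cells first, since the light makes their tag degrade.
7. I will verify GPX4 loss with chelator present and illuminate a construct without the degron to measure light damage.
8. I will plot percent death against time for mapped cells and neighbors separately, then compare areas under the curves. Pooling could disguise blocked spread as partial rescue.

If bipyridyl protects the mapped cells, iron dependence is supported even if deferoxamine fails. The basis for expecting that split is thin, the iron's location is inferred, and findings differ among labs. My side-by-side wells will have to show whether it holds in kidney cells.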